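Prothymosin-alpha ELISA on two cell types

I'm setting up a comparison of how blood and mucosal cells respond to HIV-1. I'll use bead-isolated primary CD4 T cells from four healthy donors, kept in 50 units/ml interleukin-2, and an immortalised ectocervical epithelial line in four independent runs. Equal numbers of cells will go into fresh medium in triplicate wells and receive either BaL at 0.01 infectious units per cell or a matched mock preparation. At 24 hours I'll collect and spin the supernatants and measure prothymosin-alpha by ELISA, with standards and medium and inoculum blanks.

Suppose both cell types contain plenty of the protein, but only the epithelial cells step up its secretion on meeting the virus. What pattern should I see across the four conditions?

It helps to follow the protein from the cell to the plate. It starts as an abundant, mostly nuclear pool and can reach the medium either by active release or from broken cells. Your spin removes cells and debris but leaves anything that has already leaked, and the ELISA cannot tell the two routes apart.

Could the virus kill enough cells to produce a false rise? At 0.01 infectious units per cell, at most about 1% of the T cells are initially infected, and probably fewer, since BaL needs CCR5. Twenty-four hours allows roughly one replication cycle, with little time for spread or killing. Any extra death should be small beside the several percent that primary T cells ordinarily lose in culture, which your mock wells share. The ectocervical cells are poorly permissive to productive infection, so viral lysis is even less likely there. Leakage should therefore add to the baselines without creating much of a virus effect. A viability count or LDH reading at harvest would document that.

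Once in the medium, the protein is highly soluble and should stay in the supernatant. Some may be degraded or stick to cells, but those losses should be similar within each mock and virus pair. Protein arriving with the virus stock is covered by your inoculum blanks, and fresh medium removes what accumulated beforehand.

You should see a clear rise in virus-exposed epithelial cells over their mock, while virus-exposed T cells stay about level with theirs. Both mocks may contain measurable protein, and they need not match, because the cells differ in size, content and turnover. The T-cell baseline could even be the higher one. Compare virus with mock within each donor or run, and the increase should appear only in the epithelial line.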